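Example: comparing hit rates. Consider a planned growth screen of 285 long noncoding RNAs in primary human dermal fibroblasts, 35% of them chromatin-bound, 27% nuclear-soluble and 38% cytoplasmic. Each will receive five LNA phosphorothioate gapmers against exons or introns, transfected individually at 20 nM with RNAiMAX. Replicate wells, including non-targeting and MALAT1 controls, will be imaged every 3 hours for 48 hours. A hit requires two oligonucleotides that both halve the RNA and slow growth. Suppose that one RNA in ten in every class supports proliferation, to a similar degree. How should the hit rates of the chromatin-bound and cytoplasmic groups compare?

The hit rates should be about equal, each somewhat below 10%. The roughly 100 chromatin-bound and 108 cytoplasmic RNAs include about ten and eleven true supporters of growth, and some will miss the two-oligonucleotide threshold.

Could location or intron targeting bias recovery? That would require much poorer depletion in one group. However, gapmers recruit RNase H1, which acts in both nucleus and cytoplasm, and every RNA begins as a nuclear transcript whose introns and exons can be attacked. Five attempts per RNA also cushion modest differences in efficiency. Such differences might cost one or two hits, less than the chance variation of roughly three per group, so neither class should stand out.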